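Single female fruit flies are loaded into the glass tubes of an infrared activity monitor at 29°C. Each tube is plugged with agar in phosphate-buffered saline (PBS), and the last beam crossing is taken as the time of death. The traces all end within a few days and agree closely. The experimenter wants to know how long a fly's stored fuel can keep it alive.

**1. What sets the time of death without food?**

The medium matters as well as the fuel. PBS offers mostly sodium chloride and no trace metals, and flies can die on it days before their stores require. Precise, consistent beam records cannot expose a bias that every tube shares.

**2. What should go into the tubes?**

Use 2% agar with the holidic diet's minerals and buffer. After autoclaving and cooling to 60°C, add sterile buffer providing, per final litre, 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. Separately add CaCl₂·6H₂O and MgSO₄ (250 mg each), FeSO₄·7H₂O and ZnSO₄·7H₂O (25 mg each), CuSO₄·5H₂O (2.5 mg) and MnCl₂·4H₂O (1 mg), confirming amounts against the standard recipe. Keep plugs moist, since the longest survivors may approach ten days.

**3. How can the interpretation be tested?**

Support is still thin, so include tubes of PBS, water agar and pH-matched mineral agar lacking acetic acid. If calorie-free media give different times, the shorter reflects more than fuel. Measure triglyceride and glycogen in dying flies before calling them depleted.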